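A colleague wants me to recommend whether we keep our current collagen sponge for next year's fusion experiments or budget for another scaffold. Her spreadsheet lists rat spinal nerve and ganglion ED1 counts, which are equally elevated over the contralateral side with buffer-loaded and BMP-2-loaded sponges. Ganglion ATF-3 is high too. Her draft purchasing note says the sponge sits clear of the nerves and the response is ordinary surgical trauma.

I can't clear this material when every rat received it. Sitting apart from the nerves is no guarantee, as a sponge carrying only buffer can still increase their macrophages. Nor does high ATF-3 reassure me, because the bare operation could match it with less accumulation. Before we order, I'll request matched surgeries with and without the buffered sponge, and take the difference in day 7 ED1 cells per area. Little is known across products, so that difference is what I'll compare between scaffolds, checking pain and inflammatory genes before treating any excess as harmful.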